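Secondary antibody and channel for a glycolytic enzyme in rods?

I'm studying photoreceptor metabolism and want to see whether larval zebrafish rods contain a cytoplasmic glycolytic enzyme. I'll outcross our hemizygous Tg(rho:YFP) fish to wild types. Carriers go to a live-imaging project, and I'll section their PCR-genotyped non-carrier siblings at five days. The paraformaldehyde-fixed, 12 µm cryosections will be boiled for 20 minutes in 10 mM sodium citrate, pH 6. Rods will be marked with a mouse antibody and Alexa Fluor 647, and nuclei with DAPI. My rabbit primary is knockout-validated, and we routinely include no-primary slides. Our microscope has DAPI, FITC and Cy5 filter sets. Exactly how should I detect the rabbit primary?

With DAPI on nuclei and Cy5 on rods, FITC is my remaining filter, so I need to know what else could be green in those cells. YFP would pass through it and sit in exactly the cytoplasm I want to examine. However, the parent is hemizygous and I'm sectioning genotyped non-carriers, which have no transgene to express. Maternal carryover isn't a realistic source either, since the rhodopsin promoter acts in differentiated rods. I therefore don't need to rely on boiling to destroy YFP fluorescence.

Fixed photoreceptors do have some green autofluorescence, especially in the outer segments. But my stained and no-primary sections share the same fixation, citrate treatment and secondaries, so that background will appear on both, as will nonspecific secondary binding. The only difference is the primary, whose specificity has been tested by knockout. Moving to a red dye would leave me without a suitable filter, and swapping the two labels gains little when I have no reason to expect a scarce target.

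Could the rod marker create apparent overlap? Alexa Fluor 647 is spectrally far from FITC, so bleed-through is negligible, and an ordinary highly cross-adsorbed anti-rabbit secondary should not recognise the mouse antibody. Neighbouring cones and Müller glia may also contain the enzyme, but the rod marker gives me the cell outlines to read against, and a different fluorophore wouldn't change that anatomy.

I'll detect the rabbit primary with highly cross-adsorbed goat anti-rabbit IgG Alexa Fluor 488, diluted 1:500 in blocking buffer, for one hour at room temperature in the dark alongside the anti-mouse Alexa Fluor 647, and image it through the FITC set. I'm confident this standard arrangement suits these larvae.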